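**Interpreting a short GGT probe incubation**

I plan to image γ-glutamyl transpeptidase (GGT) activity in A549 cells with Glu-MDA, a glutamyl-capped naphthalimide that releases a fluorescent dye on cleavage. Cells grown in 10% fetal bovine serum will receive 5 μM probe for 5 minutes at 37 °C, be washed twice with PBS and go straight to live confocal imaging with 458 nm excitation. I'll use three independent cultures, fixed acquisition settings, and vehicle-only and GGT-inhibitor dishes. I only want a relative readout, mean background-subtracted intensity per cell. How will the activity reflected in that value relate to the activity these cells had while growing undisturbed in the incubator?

Let's put the undisturbed cell on one side of the board and the measured cell on the other, and ask what separates them. We have five minutes with probe at 37 °C, two washes and a trip to the microscope. Could that handling change GGT itself? Stress can induce the enzyme, but transcription, processing and delivery to the membrane take hours. Most of our dye is also made before the PBS and cooling, so those steps come too late to alter the activity being recorded.

Next, serum can contain GGT. That error wouldn't cancel, because the vehicle dish has no probe and the inhibitor blocks the serum enzyme along with the cellular one. To mislead us, though, serum would have to supply a substantial share of the dye entering the cells. Fetal serum has little activity, we dilute it tenfold, and its product disperses through the whole medium. A549 cells express GGT well and release dye right at their membranes, so we expect their contribution to dominate. Probe in cell-free medium would confirm that serum turnover is small.

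Finally, we measure retained dye, and some can escape after washing. Background subtraction won't restore it, but a similar fractional loss cancels in a relative comparison. With one cell line imaged promptly, that is a reasonable assumption, provided we keep the interval from wash to image the same.

So we expect the value to be a fair relative reflection of the GGT activity the cells already had in the incubator, mainly at their surface, with no appreciable induction or suppression from the procedure. It reports their capacity to cleave this probe, rather than an absolute rate of glutathione turnover. We can proceed as planned, using the same loading medium and timing throughout, and expect the inhibitor dishes to be much dimmer.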